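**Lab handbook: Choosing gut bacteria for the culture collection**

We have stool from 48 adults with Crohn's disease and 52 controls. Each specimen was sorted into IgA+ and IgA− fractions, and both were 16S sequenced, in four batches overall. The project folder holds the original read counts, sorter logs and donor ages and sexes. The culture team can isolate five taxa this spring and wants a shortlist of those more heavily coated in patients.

A shortlist based on group differences alone could send the team after sequencing artifacts. Coating scores can depend on how unequally a specimen's two fractions were sequenced, even once both are rarefied to the same size.

1. **Record the imbalance before rarefying.** Calculate rel_depth = log2(IgA+ reads / IgA− reads) from raw totals, because the rarefied table no longer shows it.

2. **Plot it by diagnosis and batch.** If patients and controls barely overlap, regression cannot separate disease from depth. Resequence to comparable depths or report the comparison as confounded.

3. **Rarefy, filter and score.** Drop taxa absent from at least 75% of specimens in any batch, since dropouts produce large scores. Using relative abundances plus a pseudocount, calculate index = −(log pos − log neg) / (log pos + log neg).

4. **Test the imbalance.** Run PERMANOVA on Euclidean distances between index profiles for rel_depth and batch. Then test diagnosis after both, permuting within batches. The effect's direction and typical size are not established, so it must be checked in each dataset.

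5. **Adjust every taxon.** Fit index ~ diagnosis + rel_depth + batch + age + sex and control the false discovery rate. Batch correction software cannot be assumed to do this job.

6. **Confirm the candidates.** Bootstrap them, because the index is far from normal, and require the same direction across batches. Recheck with log2(pos/neg) and a half-read pseudocount, because the index also depends on abundance.

7. **Look for fragile effects.** Plot each candidate against rel_depth within groups. Distrust any that disappear after adjustment, at similar imbalance or without zeros. Environmental taxa that look IgA-negative and vary by batch may be contaminants.

8. **Consult the sorter logs.** Real coating differences could also cause imbalance, so compare rel_depth with cell counts and IgA+ percentage.

Give the culture team both adjusted and unadjusted estimates, and nominate only taxa that hold up, even if there are fewer than five.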